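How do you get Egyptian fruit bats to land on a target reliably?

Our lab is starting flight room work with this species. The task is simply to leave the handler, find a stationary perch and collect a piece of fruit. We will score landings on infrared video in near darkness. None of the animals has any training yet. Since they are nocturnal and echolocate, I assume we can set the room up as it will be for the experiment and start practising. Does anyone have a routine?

Teach them with the lights on, at about 28 lx, and retrain them at your dim level once they are reliable. Being able to do a task in near darkness does not mean they can readily learn it there. These are highly visual bats, and the best guess is that they get to know a room by looking at it and lean on memory when the light goes down. Start them dim and you may put in around a hundred trials per bat with hardly any passing.

First, put the perch in its final position and mark it carefully. Scatter inaccessible fruit elsewhere so that smell won't give the answer away. Let them fly around the lit room until they find the reward.

Second, still in the light, release them from different spots, with a three-minute break after landings. Keep going until each bat scores 80% on two consecutive days.

Third, go down to test lighting without rearranging anything, and have each bat earn that score again at its own pace. Well-practised animals tend to recover quickly, while those moved early may need longer.

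Fourth, test only the ones that have passed in the dim room. For a bat that gets stuck, I would try extra lit sessions or lowering the light in stages, though neither is a proven fix.

Expect about 80% success with a fair amount of circling. Count those eventual landings and keep a separate column for direct ones, or you risk rejecting trained bats.

Take the position mark seriously, because in dim light a shift of 15 cm can make them miss about half the time. You can check for reliance on memory by moving the perch deliberately, at most once daily in mid-session, and seeing whether they fly or click toward where it was.

All this rests on little evidence, so track your own learning curves. Don't assume it holds for less visual species, don't use it to study learning without vision, and remember that near darkness may still allow some sight.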